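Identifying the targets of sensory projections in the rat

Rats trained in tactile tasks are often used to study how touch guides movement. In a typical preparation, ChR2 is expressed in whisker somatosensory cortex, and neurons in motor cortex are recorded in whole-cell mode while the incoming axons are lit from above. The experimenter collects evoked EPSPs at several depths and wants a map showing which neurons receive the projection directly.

A map of all responding cells would overstate the projection, because local neurons pass excitation to their neighbors. A quick check with the slice mixture of micromolar tetrodotoxin (TTX) and 4-aminopyridine (4-AP) could preserve that error, as so little surface TTX might not silence deep cells. The convulsant 4-AP is also unnecessary as a default. Although slices need it, direct EPSPs in vivo withstand TTX alone when illumination is strong.

Begin by delivering about 20 mW to an area about 400 µm in diameter. Give 2 ms flashes, individually and in short trains, and note EPSP size and onset. Lower power can slow direct responses and obscure their timing advantage.

Apply TTX by itself to the cortical surface at 1 mM. When depolarizing current no longer fires the neuron, present the same flashes. A cell that still responds is connected. One that falls silent has no detectable direct input, although a weak contact remains possible.

Two controls support this reading. In several cells, follow with topical NBQX (20 mM) and AP5 (30 mM) to verify that the remaining potential is synaptic. Afterward, examine motor cortex for opsin-expressing cell bodies, whose output would be mistaken for the projection.

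Collect approximately 15 cells for the pathway, and find the baseline latency that best distinguishes the two outcomes, usually around 5 ms. Further neurons can be sorted on latency alone with the same light, including during the task. Where the groups overlap appreciably, each cell still needs TTX.

These settings come from mouse motor cortex, and the lowest effective dose is unknown. Rat cortex is thicker, so calibrate afresh, particularly for deep cells, and repeat the calibration if light or expression is weaker. A useful check is whether the map shows the preference for superficial layers known from mice. If even established targets lose their responses in TTX, verify light delivery and opsin expression, and only then consider 4-AP.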